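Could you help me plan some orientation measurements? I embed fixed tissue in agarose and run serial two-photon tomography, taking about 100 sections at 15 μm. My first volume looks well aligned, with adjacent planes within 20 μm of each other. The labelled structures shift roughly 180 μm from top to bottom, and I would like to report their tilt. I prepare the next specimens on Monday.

On Monday, mix 90 μm fluorescent agarose beads into the embedding medium, aiming for a few hundred per plane. Closely matching planes can still accumulate one-directional drift as large as your shift, so your existing volume cannot establish tilt.

Each bead spans several cuts and should keep the same lateral centre throughout. Locate and match those centres, then fit every plane's offset simultaneously, weighting by inverse variance and anchoring one plane. Remove the offsets, check that beads excluded from the fit show no lean, and report whatever tilt remains.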